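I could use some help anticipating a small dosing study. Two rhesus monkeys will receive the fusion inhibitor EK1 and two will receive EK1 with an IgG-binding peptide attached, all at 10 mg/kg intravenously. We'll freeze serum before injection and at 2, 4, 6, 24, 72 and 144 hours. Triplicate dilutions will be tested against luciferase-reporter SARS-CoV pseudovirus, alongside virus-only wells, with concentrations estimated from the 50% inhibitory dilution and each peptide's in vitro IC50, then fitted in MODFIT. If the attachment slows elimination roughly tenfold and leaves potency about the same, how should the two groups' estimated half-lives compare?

The monkeys given the IgG-binding version should show an estimated half-life roughly ten times that of the EK1 group. For illustration, if EK1 came out at 3 hours, the conjugate should come out near 30.

Neutralization is an indirect measure of concentration, but half-life comes from the slope of log concentration against time. If serum proteins or IgG binding shift apparent potency by a constant factor, every estimate for that peptide shifts by the same factor and the slope stays unchanged. To distort the comparison, that factor would have to drift substantially over time. Endogenous IgG is abundant and steady, and each serum is read at its 50% endpoint, where the peptide concentration is about the same, so a large drift is unlikely. Your pre-injection sera will reveal any background inhibition. Active fragments would have to retain potency and outlast the parent to matter, whereas fragments of a peptide this size are generally weaker and cleared quickly.

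Expect EK1 activity to fall steeply over 2 to 6 hours and to be low or at background by 24 to 72 hours, while the conjugate remains measurable at the later bleeds. Fit each animal using the points above its own baseline. With two monkeys per group the ratio will be approximate, but a tenfold difference should stand well clear of assay and animal variation.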